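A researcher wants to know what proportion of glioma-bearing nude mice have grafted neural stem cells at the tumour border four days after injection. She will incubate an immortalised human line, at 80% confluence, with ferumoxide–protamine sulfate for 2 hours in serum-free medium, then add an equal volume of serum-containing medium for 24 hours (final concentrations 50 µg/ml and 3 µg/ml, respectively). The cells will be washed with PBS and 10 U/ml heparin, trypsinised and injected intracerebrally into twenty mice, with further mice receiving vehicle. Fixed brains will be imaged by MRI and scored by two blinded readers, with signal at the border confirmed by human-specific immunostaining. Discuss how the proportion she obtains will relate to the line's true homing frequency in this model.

Let's start with whether labelling changes the cells we want to follow. At 50 µg/ml, we would expect uptake of roughly a few to a few tens of picograms of iron per cell, held in endosomes. That load is generally well tolerated, and 3 µg/ml protamine is a low dose. Two hours without serum is brief, and the heparin wash removes surface complexes. We are also scoring each mouse as yes or no, so losing even 10 or 20% of the cells would change only marginal animals. Toxicity would need to be severe to shift the proportion much, and that is unlikely here.

Next we can set label loss against travel time. The cells go in directly after labelling, and even daily division would dilute the iron only sixteenfold in four days. Division in the brain is probably slower, and daughters that stay together keep the iron in the same region. We should therefore retain roughly a picogram or more per cell, enough for clusters to show on high-resolution MRI, although a few isolated cells could be missed. Migration at roughly a millimetre a day is also compatible with mouse brain distances.

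Finally, old bleeding or macrophages carrying released iron could darken the border. The vehicle mice show us that background, and immunostaining checks for the cells themselves. The glioma's species is not stated, so if it is human, we need the confirming stain to include a marker that distinguishes the graft from the tumour.

With that identification, we should expect her proportion to be a reasonable estimate of the line's true four-day homing frequency, perhaps slightly low if some mice have very sparse arrivals. The main uncertainty comes from having twenty mice, which gives a 95% interval of roughly 20 percentage points either way for a mid-range result.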